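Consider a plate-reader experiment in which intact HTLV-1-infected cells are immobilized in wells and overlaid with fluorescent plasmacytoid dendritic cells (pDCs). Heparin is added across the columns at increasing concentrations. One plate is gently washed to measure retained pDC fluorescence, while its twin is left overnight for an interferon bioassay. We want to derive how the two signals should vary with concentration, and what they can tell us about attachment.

The usual approach fits signal = untreated signal / (1 + H/K), where H is heparin concentration and K is the half-inhibitory concentration. Its flaw is that it permits only a decline, as though every virion were exposed and heparin could only compete.

1. Begin with the source of the signal. Sensing requires pDCs to touch infected cells, whose virions lie in a surface matrix. Verify this requirement using supernatant and a 0.4 µm transwell.

2. Allow for shielding. In an illustrative model, let a be the fraction of baseline adhesion open to competition. Relative adhesion becomes (1 − a) + a/(1 + H/K). If the matrix shelters the virions, a is small and little inhibition is possible.

3. Allow for multivalency. A long, charged chain may bind matrix and pDC simultaneously, adding a contribution B(H). With small a, relative adhesion is approximately 1 + B(H). We therefore predict more contact and, with it, more interferon.

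4. Measure each outcome without forcing a downward curve. At 4–5 hours, divide background-corrected fluorescence after washing by that before washing, and confirm true contacts microscopically. At 20–24 hours, measure interferon. Express both relative to untreated wells with the same donor, infected line and cell ratio.

5. Exclude altered responsiveness. Test a soluble TLR7 agonist with and without heparin, and check that heparin does not shift the bioassay's interferon standards. Unchanged controls alongside two rising signals support adhesion. Include the envelope's receptor-binding domain to demonstrate inhibition.

6. Remove the partner cell. If heparin also raises responses to viral matrix isolated without heparin, cell pairing cannot explain everything.

7. Treat transmission independently. Nothing above describes entry into T cells, and a reporter assay may show no change despite stronger sensing.

Bridging remains an inference from limited evidence, so the titration must supply the effect's size. The prediction should not be extended to free virions, disrupted matrix or other viruses.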